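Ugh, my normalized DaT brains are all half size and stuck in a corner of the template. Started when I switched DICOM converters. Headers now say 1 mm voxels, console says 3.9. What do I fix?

Fix the voxel size at the conversion step. The new converter has probably missed the spacing tags and defaulted to 1 mm, so the registration sees a miniature head with a misplaced origin. That error alone would make the brain about a quarter of its proper width, so half size suggests the registration has partly compensated.

Convert one study with both converters and compare the dimensions, spacing and affine, then check the DICOM itself.

- If the DICOM says 3.9 mm, the converter is at fault. Go back to the old one, or try another that handles multiframe nuclear medicine files. Look at PixelSpacing (0028,0030) and SpacingBetweenSlices (0018,0088), and don't assume the slice spacing matches the in-plane value.
- If the DICOM lacks spacing or says 1 mm, re-export the reconstructed transaxial series from the console, since an export or anonymization step may have dropped it.
- If the converted spacing is corrected but the brain still lands in a corner, the origin is wrong. Set it near the middle of the brain, or initialize the registration by center of mass.

If you can't reconvert, repair copies of the headers without resampling. In nibabel, rescale the affine's first three columns to the true spacings, preserving their directions, and set the translation so that the brain's center is near zero. Write it to both the qform and sform, with units of millimeters. Changing pixdim alone often fails because many programs read the sform instead. Confirm that the matrix size still matches the console first, in case the converter actually resampled the data.

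Then delete the old transforms and rerun everything converted since the switch. The brain should measure roughly 14 cm across before normalization, and a previously processed study should give essentially the same binding ratios.

Check left and right using a scan with known asymmetry, too. A converter that loses spacing may also lose orientation, and a mirrored DaT scan looks entirely plausible.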